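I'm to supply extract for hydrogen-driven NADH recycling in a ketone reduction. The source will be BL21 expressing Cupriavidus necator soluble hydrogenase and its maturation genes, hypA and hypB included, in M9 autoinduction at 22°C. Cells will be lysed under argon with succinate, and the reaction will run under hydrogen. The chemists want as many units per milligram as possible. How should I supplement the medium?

Air damage is the obvious fear, but lysis under argon already covers that.

I'm less sure about picking a metal concentration from a paper on a related enzyme. An optimum belongs to the whole system in which it was found, and being generous isn't necessarily harmless. I could easily copy 100 µM nickel from the regulatory hydrogenase, which can benefit from that much under IPTG induction. For my enzyme in this medium, though, 1 µM is enough, and 25–100 µM buys nothing or costs activity. I might hand over a weaker catalyst believing that I'd fed it well.

The difference is unexplained and labs disagree, so I need my own curve. Extra nickel would partly cover for absent HypA and HypB, but I have both, and it won't stand in for a permease. I'll pencil in 1 µM NiCl2, alongside 100 µM ferric ammonium citrate and 1 µM riboflavin. Then I'll test 0, 0.3, 1, 5, 25, 100 and 500 µM nickel in triplicate, follow growth and specific activity, and scale up the lowest dose that gives full activity.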